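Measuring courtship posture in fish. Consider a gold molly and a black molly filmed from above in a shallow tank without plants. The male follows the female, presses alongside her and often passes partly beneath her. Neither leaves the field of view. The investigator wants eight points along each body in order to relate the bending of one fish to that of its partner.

Although there are two fish, DeepLabCut's single-animal mode may recover more correct points. The multi-animal pipeline must sort detections into bodies and follow those bodies over time. Overlap causes it to omit points and switch identities, a weakness that additional annotation scarcely reduces.

When individuals look different, identity can instead be written into the landmark names. Set `multianimal=False` and define sixteen parts, such as `gold_snout` and `black_snout`, joining only parts of the same fish. Annotate both fish, with abundant overlaps, in rounds of about 200 frames until held-out accuracy stabilizes.

This approach has had little testing beyond mice, so evaluate both modes on fresh scenes with and without overlap. Prefer the one that recovers more of all hand-labeled points with the correct identity, landmark and location. Accuracy among predicted points alone conceals omissions.

Always receiving a prediction has a price. Points may be misplaced, so examine jumps and implausible lengths, and discard intervals when a fish is absent. In a planted tank where fish often hide, multi-animal mode may serve better.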